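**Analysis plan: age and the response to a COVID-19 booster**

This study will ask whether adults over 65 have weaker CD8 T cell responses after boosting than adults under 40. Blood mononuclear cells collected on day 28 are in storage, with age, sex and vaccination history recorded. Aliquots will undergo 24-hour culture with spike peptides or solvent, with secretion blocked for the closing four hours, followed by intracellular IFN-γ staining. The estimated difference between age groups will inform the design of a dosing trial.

The customary endpoint, solvent-subtracted IFN-γ+ frequency among all CD3+CD8+ cells, could create an age difference where none exists. During day-long culture, IFN-γ from spike-specific cells induces production by NK, γδ and mucosal-associated invariant T (MAIT) cells. Most MAIT cells are CD8+, and they tend to be more plentiful in younger adults, whose responses could thus be inflated more. The solvent well does not reproduce this activation, and requiring CD69 does not screen it out.

**Endpoint.** We will measure conventional CD8 cells only. The panel will include TCRγδ, Vα7.2 and CD161. Analysts will first retain live, single CD3+ lymphocytes, thereby eliminating NK cells. They will next remove TCRγδ+ cells and cells that are both Vα7.2+ and CD161-high. CD4, CD8 and IFN-γ gates will follow. Each well's value will be 100 × IFN-γ+ conventional CD8 cells ÷ all conventional CD8 cells. The endpoint will be the peptide value minus the solvent value under identical gates.

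**Age comparison.** We will estimate the group difference and its confidence interval, adjusting for sex and vaccination history. A secondary analysis without lineage exclusions will show how far bystanders would have shifted that estimate. Only the conventional-cell result will inform the trial.

**Quality control.** For every participant, we will assign IFN-γ+ events to lineages and compare MAIT frequency between wells. A decrease after stimulation will prompt review for marker downregulation. Unresolved samples will be repeated with 10 μg/ml blocking anti-CD119 or an isotype control added before peptide. This IFN-γ receptor blockade should suppress bystanders and preserve conventional responses.

**Pilot.** The size of the bias in our population is unknown, so several donors from each age group will first be tested at eight and 24 hours. If the eight-hour schedule is workable, we will adopt it for all samples, since it largely precedes bystander activation.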